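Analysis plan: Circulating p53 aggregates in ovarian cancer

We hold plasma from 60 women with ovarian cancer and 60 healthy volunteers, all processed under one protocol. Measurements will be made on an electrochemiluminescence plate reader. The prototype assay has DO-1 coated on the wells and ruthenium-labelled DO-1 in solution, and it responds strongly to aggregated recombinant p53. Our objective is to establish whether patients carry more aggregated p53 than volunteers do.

The detector will be selected on donor plasma before the main analysis. Normal p53 dimers and tetramers repeat the DO-1 epitope and can complete the prototype sandwich on an electrode just as on a bead. Volunteers may therefore read almost as high as patients.

We will retain DO-1 capture and compare labelled DO-1 with labelled PAb240, whose epitope is exposed by unfolding. Both will be run on ten patients and ten volunteers. For each detector, we will calculate the area under the ROC curve and the ratio of median volunteer signal to blank. We will adopt the one that separates the groups while leaving volunteers near the blank, even if it emits less light. Recombinant aggregates will serve only as a positive control, because their brightness can favour the wrong detector.

With the pair fixed, we will estimate separation in the remaining samples, before and after normalising to total protein. Extreme values will be checked for anti-mouse antibodies. Since PAb240 also binds unfolded monomers, attributing signal to aggregates will require pull-down and super-resolution imaging against denatured monomer.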